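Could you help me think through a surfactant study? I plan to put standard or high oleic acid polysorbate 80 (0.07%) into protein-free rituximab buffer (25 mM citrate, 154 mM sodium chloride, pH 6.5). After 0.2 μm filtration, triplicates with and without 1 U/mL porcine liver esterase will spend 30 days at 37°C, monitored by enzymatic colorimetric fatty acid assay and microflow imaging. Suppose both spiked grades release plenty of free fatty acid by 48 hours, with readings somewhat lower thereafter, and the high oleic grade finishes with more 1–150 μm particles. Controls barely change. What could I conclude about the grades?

Let's start with how much material we have. At 0.07%, polysorbate 80 is roughly 0.5 mM, so extensive hydrolysis could release a few hundred micromolar fatty acid. That is well above oleic acid's solubility in this salty pH 6.5 buffer. Hydrolysis also removes the surfactant that keeps it dispersed, so we expect a separate phase to appear.

Could the esterase dying at 37°C explain the later fall? It may well lose activity over a month, but that would only stop production and give us a plateau. A decline needs fatty acid to leave the measurable pool, most plausibly into droplets or onto container surfaces, with perhaps some oxidation. Both grades have already been substantially hydrolysed by 48 hours, so later inactivation would not undo the comparison.

Could we instead be counting aggregated esterase? It might contribute, and our unspiked controls would not reveal that. However, both grades receive the same dose, so it would have to aggregate very differently between them to explain the gap. With so much poorly soluble lipid being released, degradation products are the likelier source. An enzyme-only vial would put a number on that background.

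We should also consider what a count means. Oleic acid is liquid at 37°C, so many objects may be droplets, and the same mass can make many small ones or a few large ones. The images and size distributions will help us describe that, but the difference in number remains real.

We can conclude that both grades are susceptible to esterase hydrolysis, and that the high oleic grade forms more 1–150 μm particles under this challenge. The later fall in fatty acid is consistent with phase separation, and the quiet controls show that warmth and buffer alone do little. That ranking applies to this model, and would need confirming with rituximab present at refrigerated temperature before guiding a product choice.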